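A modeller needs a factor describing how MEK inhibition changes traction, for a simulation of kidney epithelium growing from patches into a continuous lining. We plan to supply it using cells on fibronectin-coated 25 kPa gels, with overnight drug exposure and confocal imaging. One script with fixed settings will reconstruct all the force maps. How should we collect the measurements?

Unequal smoothing of the maps is the familiar worry, but the fixed settings dispose of it. Less obviously, a single factor is to serve across a whole process. That assumes that the relation between a quantity and its reference holds throughout, and if either shifts alone, the factor goes out of date. In lipid mass spectrometry, the signal of a lipid relative to its added standard can drift over days, for unknown reasons, so an early calibration misreads late samples. The logic carries over, though no common mechanism is implied.

Here the untreated sheet is the reference, and increasing coverage takes the place of elapsed time. On limited evidence, control traction in this system can be nearly three times as high at 80% coverage as at closure, while inhibited cells remain at one intermediate level. This is unexplained. A factor measured before closure would make the simulated drug weaken a finished lining, when the treated lining actually pulls harder than its control.

The effect can change sign, so matching groups at one coverage is insufficient. Pilot seeding densities that bring vehicle and treated cultures to about 80% and 100% after equal culture time and exposure. Run the four conditions together, on two or three gels each, in at least three experiments, adding intermediate coverages to locate the fall. Calculate root mean square traction over cell-covered area only. Give the modeller two curves of absolute traction against coverage, showing which group changes.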